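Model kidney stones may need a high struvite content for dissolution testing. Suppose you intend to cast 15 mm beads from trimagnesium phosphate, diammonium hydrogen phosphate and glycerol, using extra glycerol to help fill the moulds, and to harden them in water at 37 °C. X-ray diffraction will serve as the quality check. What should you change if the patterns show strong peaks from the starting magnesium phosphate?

Keep the magnesium phosphate near 13 µm, and do not regrind the stock on the strength of those peaks. Leftover powder is normal in this family of cements. A paste of 6 g of coarse powder, 1.5 g of diammonium hydrogen phosphate and 3.2 g of glycerol is still roughly 40% starting mineral after three days. Substituting 3.5 µm powder fails to reduce that figure, and it wipes out all but about a tenth of the struvite while tripling the dittmarite.

Your runnier mix and 15 mm beads could respond differently, which makes coarse powder simply the economical place to begin. Before altering production, cast full-size beads from each grade, holding your proportions constant. Soak them for three days at 37 °C, crush each entire bead so that the core is represented, and measure struvite, dittmarite and residual powder by diffraction.

Judge the beads on struvite itself, as that is the mineral your dissolution test concerns. Unless the fine version clearly contains more, cast the stones from coarse powder and report the residue as part of their composition.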